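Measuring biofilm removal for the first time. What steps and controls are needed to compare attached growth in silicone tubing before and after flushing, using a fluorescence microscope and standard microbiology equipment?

Compare flushed and unflushed pieces, since sampling is destructive.

1. Grow biofilm in at least three independent tubes, alongside a sterile tube as a background control.

2. Cut paired 4 cm lengths and randomly assign one to flushing at a recorded flow, time and temperature. Rinse all pieces gently in saline, then halve them.

3. Slit one half lengthwise, stain with 5 µM SYTO 9 for 20 minutes and image ten random fields at fixed exposure to measure coverage.

4. Disinfect the outside of the other half, slit it, then vortex and bath sonicate in saline for five minutes. Plate dilutions, neutralising any disinfectant first.

5. Report log reduction in CFU per cm² of inner surface alongside coverage, since plating alone confuses killing with removal.

Stain a sonicated piece too, to confirm the cells came off.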